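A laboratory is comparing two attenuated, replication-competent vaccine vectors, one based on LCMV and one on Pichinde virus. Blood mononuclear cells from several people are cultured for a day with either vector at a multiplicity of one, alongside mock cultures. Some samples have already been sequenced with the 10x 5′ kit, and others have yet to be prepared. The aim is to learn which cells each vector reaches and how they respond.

**1. Does the library preparation have to change for the vectors to be seen?**

No. Arenavirus transcripts have no poly(A) tails, so one might predict that oligo-dT would miss them. In practice it captures them readily, perhaps through internal priming, although the mechanism is unsettled. Acting on that prediction would mean discarding usable data and buying unnecessary primers. Keep the finished libraries, and prepare the others with the supplied primer, aiming for at least 30,000 reads per cell. If rare dendritic subsets matter, enrich for HLA-DR before loading, and still expect only dozens of each among 3,000 cells.

**2. How are the reads turned into an answer?**

The decisive step is to add each vector's NP, GP, L, Z and transgene coding sequences to the human reference as annotated genes. Align every sample to it, mocks included, starting with those already sequenced. Score a cell as positive when any vector gene is detected. For each donor and cell type, calculate positive cells divided by total cells. Report depth-normalized NP among positives separately, since a vector can reach many cells while leaving little RNA in each. Once the calls pass the checks below, compare host expression among positive, exposed negative and mock cells of the same type.

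**3. What makes the calls believable, and what remains uncertain?**

Mocks should be negative, and signal should concentrate in monocytes and dendritic cells. Expect about one monocyte in three and very few lymphocytes, so a low overall fraction is normal without enrichment. Mocks cannot reveal free-floating vector RNA, so inspect empty droplets and lymphocytes from exposed cultures, raising the threshold if background is appreciable. Turn to custom primers only when signal remains poor despite independent evidence of infection, such as reporter flow cytometry.

Absolute sensitivity is unknown, and containing RNA does not prove productive infection. Support is also limited to a narrow range of culture conditions, so pilot any move to 3′ kits, non-replicating vectors, in vivo material or other tailless viruses.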